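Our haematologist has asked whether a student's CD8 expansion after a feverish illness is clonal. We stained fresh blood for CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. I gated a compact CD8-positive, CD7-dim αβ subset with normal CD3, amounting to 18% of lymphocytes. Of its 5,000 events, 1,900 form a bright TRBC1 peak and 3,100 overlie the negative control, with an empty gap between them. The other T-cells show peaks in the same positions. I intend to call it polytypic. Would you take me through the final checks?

Your interpretation fits the data, and the existing tube is enough to report it.

Extra testing becomes necessary when TRBC1 is the only isoform stained and a group of cells shows weak TRBC1 signal. That pattern is often artefactual, and those events cannot safely be counted as positive or negative. In your sample the dim marker is CD7. TRBC1 itself gives two clean peaks with nothing between them, so ordinary counting is appropriate.

1. Review the parent gates for debris, doublets and γδ cells. Retain your CD8 and CD7 boundaries, which select the subset independently of the clonality readout.

2. Document adequacy. At least 200 events are needed, and you have 5,000. Normal surface CD3 and well-resolved TRBC1 give no reason for a cytoplasmic repeat.

3. Use the other T-cells as the internal control. Set the divider between their peaks and apply it unchanged to the subset.

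4. Calculate the positive fraction. Dividing 1,900 by 5,000 gives 38%, leaving 62% negative.

5. Compare that with your laboratory's verified limits. Restriction is conventionally suspected above 85% or below 15% TRBC1-positive cells. Your value lies well inside that interval and is ordinary for CD8 cells. Describe the remainder as TRBC1-negative, since that is what you measured.

6. Issue the result: "A CD8-positive T-cell subset with reduced CD7 represents 18% of lymphocytes. TRBC1 expression is polytypic, with 38% positive cells, and provides no evidence of restriction."

Activated T-cells can lose some CD7, so this is compatible with a reactive expansion after the recent illness. As always, a polytypic result cannot exclude a very small clone within the gate. Nothing in these plots calls for added TRBC2 staining or molecular testing. The haematologist can follow the blood count as usual and reassess if the expansion persists or new clinical findings appear.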